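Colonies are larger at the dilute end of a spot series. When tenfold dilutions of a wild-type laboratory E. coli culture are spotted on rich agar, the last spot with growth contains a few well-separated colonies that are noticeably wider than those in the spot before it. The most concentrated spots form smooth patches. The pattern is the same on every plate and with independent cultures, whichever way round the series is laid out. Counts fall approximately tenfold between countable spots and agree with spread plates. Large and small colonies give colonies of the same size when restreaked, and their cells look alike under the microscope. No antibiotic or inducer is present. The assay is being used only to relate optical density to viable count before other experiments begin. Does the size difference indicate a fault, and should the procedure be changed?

No, this is normal, and the procedure is fine as it is. Crowded colonies compete for nutrients and accumulate waste products, so they stay small, while the few in the last spot have more agar to draw on and grow wider. In the most concentrated spots, they simply merge into a patch.

Your checks support this. Equal sizes after restreaking show that the difference isn't inherited, and the tenfold steps and agreement with spread plates show that crowding isn't costing you colonies in the countable range.

Count every colony regardless of size, using the least dilute spot in which they are clearly separate, typically about 3 to 30 colonies per 10 µl. Average three to five replicate spots, since small counts are noisy. CFU per ml is the mean count multiplied by the dilution factor, divided by the spot volume in ml. If colonies start to merge, read the plates earlier or incubate overnight at 30 °C.

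For the calibration, sample several points in the growth phase you plan to use, because cells per OD unit change with growth phase and medium. Dilute samples above an OD600 of about 0.5 before reading, and keep to the same spectrophotometer for the later experiments.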